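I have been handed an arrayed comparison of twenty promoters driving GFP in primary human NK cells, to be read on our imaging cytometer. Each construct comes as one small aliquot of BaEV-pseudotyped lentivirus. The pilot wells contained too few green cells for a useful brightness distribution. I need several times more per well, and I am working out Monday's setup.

Extra vector would drain my aliquots for a modest return. I should raise viscosity instead, because with an envelope whose receptors NK cells express, as here, about 3 centipoise gives roughly five to eight times the transduction of ordinary medium. I will calibrate methylcellulose by viscometer at 37°C, bring each complete mixture to that value, and wash after 24 hours. Going thicker loses benefit, and commercial enhancers add nothing further. Evidence is limited, so I will first image plain and thickened wells from one donor on day nine, with a viability stain.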